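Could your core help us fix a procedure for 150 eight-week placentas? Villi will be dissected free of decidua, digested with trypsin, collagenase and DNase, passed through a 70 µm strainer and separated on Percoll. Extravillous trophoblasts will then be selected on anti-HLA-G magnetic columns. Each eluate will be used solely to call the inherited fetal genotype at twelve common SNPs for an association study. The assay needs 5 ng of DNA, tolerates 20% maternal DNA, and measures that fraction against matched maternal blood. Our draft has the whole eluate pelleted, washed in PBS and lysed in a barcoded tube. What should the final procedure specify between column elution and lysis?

The requirements at this stage are enough DNA, an acceptable maternal fraction and a lysate that amplifies. At roughly 6 pg per diploid cell, 5 ng corresponds to about 800 cells. Even allowing for extraction losses, a few thousand cells suffice, and an eight-week placenta should ordinarily yield comfortably more HLA-G-positive trophoblasts than that. One pelleting step and a wash are unlikely to threaten the margin.

Maternal carryover is the next consideration. Magnetic selection is imperfect, and some blood or decidual cells may survive dissection, Percoll and the column. However, many unwanted cells from villi, including cytotrophoblasts, stromal cells and Hofbauer cells, are fetal and carry the required genotype. Only maternal DNA counts against the 20% limit, and the assay measures it directly in every sample. Reserving cells for flow cytometry would consume material to provide a less relevant measure of purity, while a second column or an adherence step would add losses without a demonstrated need.

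Cell viability and phenotype have little bearing, because nothing will be cultured or profiled for expression. Residual DNase is heavily diluted through the gradient, column and PBS wash, and is then inactivated during ordinary lysis. The small quantity of bound magnetic beads is compatible with routine DNA preparation.

Placental mosaicism and genome duplication in extravillous trophoblasts could complicate copy-number work, but they rarely change which inherited alleles are present at twelve common SNPs. Sample identity across 150 preparations is already supported by barcoding and comparison with matched maternal blood.

The final procedure should retain the draft: pellet the whole eluate, wash it in PBS and lyse it in the barcoded tube. No additional step is needed between elution and lysis, and confidence in this is high for the stated genotyping purpose.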